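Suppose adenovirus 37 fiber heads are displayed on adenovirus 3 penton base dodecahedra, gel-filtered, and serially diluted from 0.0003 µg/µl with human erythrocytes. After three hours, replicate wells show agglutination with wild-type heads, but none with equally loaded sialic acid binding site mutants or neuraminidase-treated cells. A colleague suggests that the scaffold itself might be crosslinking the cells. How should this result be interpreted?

The mutant particles carry the same dodecahedral scaffold at the same loading, yet they do not agglutinate the cells. That comparison directly tests the colleague's suggestion. Penton base can bind integrins, and a multivalent particle could in principle bridge cells, but mature erythrocytes carry very little integrin. More decisively, any bridging by the scaffold alone would also appear in the mutant wells. For the scaffold to explain the result, a change in the head's sialic acid binding site would have to switch off a separate activity in the base, which is implausible.

Neuraminidase supplies independent support from the cell side, because removing sialic acid abolishes agglutination even when the heads are intact.

The result therefore shows that adenovirus 37 fiber heads agglutinate human erythrocytes by binding cell-surface sialic acid through the site that was mutated. The scaffold contributes multivalency, holding many weakly binding heads together so that one particle can bridge neighbouring cells. The last dilution that still agglutinates gives the titre of the wild-type particles.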